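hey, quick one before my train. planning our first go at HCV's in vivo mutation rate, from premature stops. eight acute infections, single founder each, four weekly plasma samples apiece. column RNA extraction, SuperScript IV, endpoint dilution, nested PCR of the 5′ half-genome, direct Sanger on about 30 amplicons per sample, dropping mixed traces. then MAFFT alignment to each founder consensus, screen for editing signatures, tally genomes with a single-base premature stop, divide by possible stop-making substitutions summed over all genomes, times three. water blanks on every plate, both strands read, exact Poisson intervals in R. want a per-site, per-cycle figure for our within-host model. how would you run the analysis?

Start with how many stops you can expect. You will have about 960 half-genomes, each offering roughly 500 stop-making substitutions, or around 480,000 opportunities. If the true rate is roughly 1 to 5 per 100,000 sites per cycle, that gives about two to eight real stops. Your factor of three is right, but with so few events, a handful of extra counts would matter. Must every stop-bearing genome be a new mutation? Only if none leaves descendants. An infected cell holds many viral RNAs, so intact ones might supply the missing proteins and keep a defective lineage going. Sampling the same person four times could then catch one mutation repeatedly and inflate the rate.

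Could you tell that from coincidence? With 120 genomes per host and each particular substitution arising at about 10⁻⁵, you expect 500 × 7,140 pairs × 10⁻¹⁰, or roughly 0.0004 chance matches. Outside editing hotspots, a repeat therefore points to shared descent, and merging repeats loses almost nothing.

I would keep your editing screen, analysing any edited sites separately, then pool all four weeks within each host and count each position and substitution once. Matches in different hosts count separately, and every genome stays in the denominator. Use three times events over opportunities, with your Poisson interval, and show the uncollapsed figure as a sensitivity analysis. The estimate may still run high, since inherited singletons and reverse transcription errors remain.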